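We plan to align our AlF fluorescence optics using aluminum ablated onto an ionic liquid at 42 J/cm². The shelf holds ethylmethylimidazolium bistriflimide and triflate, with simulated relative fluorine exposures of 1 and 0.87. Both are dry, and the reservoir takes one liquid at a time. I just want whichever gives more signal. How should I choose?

The natural guide is exposure, though that extends one compound's behaviour to another, and such extensions tend to conceal differences. A vessel tracer trained on eye and chick membrane photographs, for instance, can greatly overcount branches when handed fluorescent skin images.

The corresponding error does occur with your liquids. Despite similarly exposed CF₃ groups, triflate gives about 0.07 of the bistriflimide signal, so quantitative plans need a measured response for each anion. To spoil a simple choice, though, the error must reverse the order. It can for tetrafluoroborate, which rivals bistriflimide with a third of the exposure.

You only want the brighter of these two, and triflate's deficit widens a lead that bistriflimide already has. The exposure ranking gives the right answer, and a pilot would add nothing to the decision. Fill the reservoir with bistriflimide and align on that.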